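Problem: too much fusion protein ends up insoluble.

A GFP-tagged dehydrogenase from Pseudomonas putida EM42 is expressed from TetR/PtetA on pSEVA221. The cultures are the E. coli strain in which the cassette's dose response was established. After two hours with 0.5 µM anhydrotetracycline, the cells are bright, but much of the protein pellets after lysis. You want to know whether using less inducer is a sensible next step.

Yes, titrate downward. This cassette can be almost fully on without inducer when the host is EM42-derived P. putida, even at low copy. That evidence is narrow and other Tet designs work there, so test the exact construct if you ever transfer it. Here only the enzyme's gene comes from P. putida, and the cassette remains in the host where it is known to respond. Run a dilution series with the usual untreated and empty-vector controls, compare soluble and pellet fractions, and choose the dose giving the most soluble protein.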